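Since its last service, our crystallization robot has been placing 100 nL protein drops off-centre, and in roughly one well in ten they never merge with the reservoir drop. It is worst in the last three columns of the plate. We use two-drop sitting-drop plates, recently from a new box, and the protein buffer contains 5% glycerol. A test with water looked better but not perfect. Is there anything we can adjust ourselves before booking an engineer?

Yes, start with the plate definition. An error that grows towards the last columns suggests a slightly wrong pitch or a skewed plate, and the service may have reset your settings.

Clean the holder, check that its clips seat the plate firmly, and back up the current settings. Compare them with any saved before the service, then check both drop positions at all four corner wells. Correct a constant error with the offset and a growing one with the column spacing, if your software allows it.

Test with 100 nL of dye in your glycerol buffer, using an old plate alongside a new one if you can. If only the new plate fails, check its part number and flatness. Random scatter suggests static, which an ionizer or antistatic gun should help. The better water result may mean protein is clinging to the tips, so wash or replace them and lower the dispense height in steps of about 0.05 mm.

Meanwhile, 200 nL plus 200 nL drops will merge more reliably, and a brief, gentle spin of the sealed plate can rescue near misses. If the drift persists on both batches, send the engineer photographs and ask for realignment as a follow-up to the service.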